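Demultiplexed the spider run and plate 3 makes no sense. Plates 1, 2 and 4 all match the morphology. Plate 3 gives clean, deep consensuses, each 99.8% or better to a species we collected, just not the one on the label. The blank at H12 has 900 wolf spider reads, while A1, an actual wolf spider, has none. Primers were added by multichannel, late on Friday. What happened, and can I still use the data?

Plate 3 was almost certainly rotated 180 degrees relative to its primers. That swaps A1 with H12, so your wolf spider got the blank's tags and the blank got the spider's. Clean, deep consensuses argue against contamination, and the data should be recoverable.

To check, remap every well to its opposite position: rows A to H become H to A, and column n becomes 13 minus n. B3, for example, pairs with G10. Then compare with the morphology. If the whole plate agrees, correct the sample sheet, demultiplex again, and keep the original with a note of the change.

If only some wells are rescued, plot the mismatches on a plate map. A reversed multichannel or primer strip flips only the rows or only the columns, and may affect just part of the plate. Also check whether the tag layout was entered backwards in the sheet, which has the same fix.

Wells whose opposite holds the same species can't test the correction, so judge it on the distinctive ones. For anything going into a reference database, confirm a few of those by fresh PCR from the original extracts. If no single rearrangement fits, repeat the plate's PCR rather than assigning specimens by their best match.

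Next time, mark A1 on both plates and put a second blank in an asymmetric position.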